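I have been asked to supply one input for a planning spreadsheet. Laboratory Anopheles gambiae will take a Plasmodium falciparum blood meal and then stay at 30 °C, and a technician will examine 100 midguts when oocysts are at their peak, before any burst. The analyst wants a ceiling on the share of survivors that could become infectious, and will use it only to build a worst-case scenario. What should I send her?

A quick note saying "this is the infectious share" would claim too much, because the real share could be far lower. In one laboratory pairing of these species, and possibly others, only about a seventh of oocyst-positive survivors get sporozoites into their salivary glands under continuous 30 °C. If she wanted a best estimate for anything above 28 °C, I would request gland dissections and work out that conversion separately.

But she wants a ceiling. Gland sporozoites come from oocysts, so, taking infected and uninfected mosquitoes to survive equally well, the eventual infectious share is oocyst prevalence multiplied by a fraction that cannot exceed one. Failed conversion can only move the truth further below my number.

What could spoil the bound is missing oocysts by looking too early or after rupture, and the dissections are already timed for the peak. That leaves sampling error, which a confidence limit covers.

I will keep the midgut-only plan and send her the oocyst prevalence with its one-sided 95% upper binomial limit, headed "maximum infectious share".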